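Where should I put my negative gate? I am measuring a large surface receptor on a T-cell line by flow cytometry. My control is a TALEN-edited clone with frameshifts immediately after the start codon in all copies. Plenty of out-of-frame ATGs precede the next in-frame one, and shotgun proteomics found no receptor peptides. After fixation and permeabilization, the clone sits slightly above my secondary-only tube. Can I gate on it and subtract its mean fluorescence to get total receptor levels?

A small shift like that can arise from nonspecific binding or from protein the clone still makes. Transcripts frameshifted at the start can survive and produce up to around 10% of the usual amount, probably from a later in-frame ATG. This can happen behind many out-of-frame ATGs and with no shotgun peptide hits. Even a product that never reaches the surface could stain in permeabilized cells. Your gate could therefore discard real dim positives, and your subtraction would lower every estimate.

Regard the shift as potentially real until you have an independent whole-gene deletion. Check its locus and confirm by qRT-PCR that no transcript remains. Stain and acquire it alongside your clone and parental cells, with identical settings and all signals on scale. Using mean fluorescence, calculate (clone − deletion)/(parental − deletion) to get the fraction left. If clone and deletion repeatedly coincide, your gate is fine.

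For now, subtract only the secondary-only value and call the excess possible residual receptor. The 10% estimate comes from one protein and is no universal limit.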